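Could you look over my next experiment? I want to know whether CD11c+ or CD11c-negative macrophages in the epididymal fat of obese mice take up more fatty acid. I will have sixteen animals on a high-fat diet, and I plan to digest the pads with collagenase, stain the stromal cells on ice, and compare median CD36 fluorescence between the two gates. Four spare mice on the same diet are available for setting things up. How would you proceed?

Use the spare mice to find out whether CD36 follows uptake in your tissue. In the naive mouse peritoneum it points the wrong way, since MHCII+CD206+ macrophages stain more weakly than F4/80-high residents and yet take up more fluorescent fatty acid. Fat may or may not behave similarly, and a stain alone cannot tell you.

1. Digest each animal's fat separately, and divide its cells into a CD36 tube, an uptake tube and a background tube.
2. Stain the CD36 tube on ice as you intended.
3. For uptake, wash one million cells in pre-warmed RPMI. Incubate them for 20 minutes at 37 °C in 200 µl RPMI containing 0.5 mM BSA and 5 µM of the fluorescent fatty acid BODIPY C16.
4. Treat the background tube identically, but leave out the BODIPY C16.
5. Wash both warm tubes twice in cold PBS with 2% FBS and 2 mM BSA.
6. Stain them for viability and your macrophage markers, including F4/80 and CD11c, keeping the green channel free for the dye. Acquire immediately.
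7. For each subset, subtract its median fluorescence in the background tube from its median in the uptake tube. Each needs its own subtraction because autofluorescence can differ between subsets.
8. Within each mouse, write down which subset is higher for CD36 and which is higher for corrected uptake.

That last comparison decides the design of your main experiment. If the two readouts put the subsets in the same order, you can use CD36 as a rough guide for these populations under this diet and preparation. If the orders differ, run the BODIPY C16 assay on all sixteen animals, analyse the subsets as pairs within each mouse, and report the uptake you measure.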